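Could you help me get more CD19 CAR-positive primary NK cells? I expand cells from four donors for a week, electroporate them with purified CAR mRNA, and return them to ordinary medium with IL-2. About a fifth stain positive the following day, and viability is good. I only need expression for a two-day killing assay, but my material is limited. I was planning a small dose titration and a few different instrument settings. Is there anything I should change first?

Go ahead with your titration. The medium would deserve attention if you were using a BaEV-pseudotyped lentiviral vector. Those particles must engage surface receptors, and thickening ordinary medium to about 3 cP with methylcellulose can improve transduction severalfold. You are electroporating mRNA, which crosses a membrane made permeable by the pulse. There is no receptor-mediated entry to assist, so keep your usual buffer and medium.

1. Check the mRNA's concentration and integrity, and confirm that it is capped and polyadenylated. Use fresh aliquots and RNase-free supplies, since no setting will rescue a degraded transcript.

2. Harvest healthy cells and wash away serum, which contains RNases. Resuspend them in electroporation buffer at the density recommended for your instrument.

3. Compare the manufacturer's NK programme with a few neighbouring settings, holding cell number and RNA dose constant. Pulse conditions are likely to matter most, and your good viability suggests room to adjust them. Use reporter mRNA here to spare the CAR stock. Include unpulsed cells and cells pulsed without RNA.

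4. Add RNA immediately before each pulse, then follow the recommended recovery procedure and transfer the cells to warm medium with IL-2. Keep handling times consistent.

5. At the best setting, try half, the same and twice your present CAR mRNA dose. Keep the added liquid within the manufacturer's limit so that you do not overdilute the buffer.

6. Stain at about 6, 24 and 48 hours, using a viability dye and setting gates on the mock sample. Early readings are appropriate because this expression is transient. Calculate yield as total live cells multiplied by the fraction that are CAR-positive.

7. Choose the lowest dose that supplies enough cells throughout your assay window, and confirm it in the remaining donors.

Finally, test killing of CD19-positive and CD19-negative targets alongside mock-electroporated cells, so that you can distinguish CAR activity from natural killing.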